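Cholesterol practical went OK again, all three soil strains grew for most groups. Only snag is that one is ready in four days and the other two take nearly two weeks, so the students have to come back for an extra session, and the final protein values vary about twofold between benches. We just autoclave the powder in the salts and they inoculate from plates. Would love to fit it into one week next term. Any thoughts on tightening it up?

I'd disperse the cholesterol more finely and give everyone a standard liquid inoculum. Autoclaved powder forms lumps with little surface area, and loopfuls vary enormously, so together these changes should cut both the wait and the scatter.

Dissolve the cholesterol in a little hot ethanol, add it to hot, vigorously stirred salts, and you get a fine suspension, but the ethanol is a competing carbon source. For a growth practical, I would instead grind the powder, autoclave it at about 0.5 g/L with 0.05% tyloxapol, sonicate the bottle and dispense while stirring. Include a control with tyloxapol alone.

Grow starters on cholesterol, giving the slow strains a two-week head start. Let the crystals settle, wash the suspended cells and have students add a fixed volume to reach an OD600 of about 0.1. Shake at 28 to 30 °C in flasks no more than a fifth full.

For protein, pellet whole small cultures to avoid sampling clumps, heat in 0.1 M NaOH at 95 °C for 15 minutes, and use BCA with shared standards, subtracting a day-zero value.

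Try it once before term, including flasks with no carrier and with 1% methyl-β-cyclodextrin instead of tyloxapol, as a carrier that suits one strain may not suit another. Use whichever is fastest for each. If the slow pair still miss day seven, start those a week ahead yourself so that students harvest all three together.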